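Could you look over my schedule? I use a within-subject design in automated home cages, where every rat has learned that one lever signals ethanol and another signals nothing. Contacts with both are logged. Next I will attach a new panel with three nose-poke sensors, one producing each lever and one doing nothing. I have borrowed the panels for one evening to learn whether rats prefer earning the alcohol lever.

The natural move is to compare sensors that evening, but borrow the panels for about four daily tests without ethanol. Preference for an ethanol cue can skip the first test, appear on only some later ones, and involve only sign-trackers, the rats that engaged its lever. Analyze sensor, session and tracking type together.

Briefly introducing the panels beforehand won't ensure immediate preference, and nobody has established that exploration hides it. Verify the timing in your cages, because this delay comes from one laboratory. Others commonly detect food-cue reinforcement in one session, mentioning no habituation.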